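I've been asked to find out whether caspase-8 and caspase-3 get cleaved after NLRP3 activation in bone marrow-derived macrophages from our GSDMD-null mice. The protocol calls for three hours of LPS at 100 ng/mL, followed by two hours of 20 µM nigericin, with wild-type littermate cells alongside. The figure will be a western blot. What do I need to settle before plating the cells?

Nigericin in this genotype makes me pause, because it can give a swollen, necrotic appearance even when apoptotic caspases are active. That matters when someone names the death pathway from cell shape. For that job I would favor 5 mM ATP and test it against nigericin here, as not every lab sees the same behavior.

But my readout is bands on a membrane. Both caspases are robustly cleaved after nigericin in these knockouts despite the swelling, and I am not scoring appearance at all. The protocol suits the question.

I'll prime and stimulate both genotypes as written, leaving LPS-only wells as the baseline. At harvest I'll collect the supernatant as well as the cells, so I don't discard protein released by lysis. Then I'll probe for full-length and cleaved caspase-8 and caspase-3, along with GSDMD to confirm the genotype and a loading control. The legend will describe the result as caspase cleavage, which is what I was asked to measure. I'm going ahead with nigericin.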